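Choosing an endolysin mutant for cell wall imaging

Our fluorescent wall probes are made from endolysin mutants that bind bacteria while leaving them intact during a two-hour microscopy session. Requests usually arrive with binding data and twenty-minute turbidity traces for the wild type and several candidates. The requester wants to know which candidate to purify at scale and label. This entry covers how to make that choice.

Picking the flattest short trace could give you a probe that bursts cells halfway through imaging. Impaired enzymes can lag for more than an hour before lysing rapidly.

1. Repeat the measurement for at least three hours, extending unfinished curves. This matters most, because short runs miss late lysis. The duration comes from narrow evidence and guarantees nothing.
2. Test all candidates at the imaging concentration in imaging buffer, because both affect lag.
3. Include wild type and enzyme-free cells, so you can confirm susceptibility and correct for spontaneous clearing.
4. Fit completed declines to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with initial and final plateaus A1 and A2, midpoint t0 and width τ. Log lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), separately, because a late start need not mean weak lysis.
5. Compare viable counts with time-matched controls at one and three hours, to expose delayed killing.
6. Advance binders that match the enzyme-free controls in both tests. State the time and dose, because the conclusion extends no further.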